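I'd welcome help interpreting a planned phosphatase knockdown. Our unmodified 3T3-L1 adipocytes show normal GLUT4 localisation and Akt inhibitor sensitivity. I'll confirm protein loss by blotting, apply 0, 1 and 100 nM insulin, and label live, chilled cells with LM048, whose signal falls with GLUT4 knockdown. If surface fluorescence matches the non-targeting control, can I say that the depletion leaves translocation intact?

Reply: Many would question antibody specificity, but its dependence on GLUT4 answers that.

A negative knockdown backed by localisation and inhibitor checks does resemble a known trap, in which a stand-in passes one kind of test and fails another. Tagged GLUT4 can look normal yet largely miss depletion effects on the native protein. The cause is unknown, so those lines need a knockdown panel against parental cells, a control cargo and retested negatives.

That discrepancy requires a reporter, however, and your cells have none. LM048 reads endogenous GLUT4 directly, which is the measurement a reporter would be judged against.

Go ahead as planned. Compare knockdown and control at each dose across independent experiments, and give confidence intervals. If these exclude a meaningful change, report that this degree of depletion leaves GLUT4 translocation intact under your conditions.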